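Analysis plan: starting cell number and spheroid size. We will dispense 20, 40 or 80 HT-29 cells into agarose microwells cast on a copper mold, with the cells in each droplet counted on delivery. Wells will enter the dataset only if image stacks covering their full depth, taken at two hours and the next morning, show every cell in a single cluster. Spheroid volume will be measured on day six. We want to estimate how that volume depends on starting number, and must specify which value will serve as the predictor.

Use each well's delivered count as its starting number, without adjustment. The inclusion rule makes this sound, because every analyzed well will have been seen from rim to bottom with no cells outside its aggregate.

Delivered and starting numbers differ when cells lodge on the sidewalls. In copper-molded agarose, that can happen to roughly a tenth to a half of them, and most stay there for days. Had we planned to image only the plane of the spheroid, the delivered count would be just an upper bound. Here, a well with stranded cells cannot enter the dataset, whatever stranded them. There is nothing to subtract, and any discount would understate the true number.

We will regress log day-six volume on log delivered count, with plate as a blocking factor, and report the slope with its confidence interval. The methods will give both imaging times and the number of wells included at each seeding level. The study will proceed with the existing wells and the delivered count as the predictor.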